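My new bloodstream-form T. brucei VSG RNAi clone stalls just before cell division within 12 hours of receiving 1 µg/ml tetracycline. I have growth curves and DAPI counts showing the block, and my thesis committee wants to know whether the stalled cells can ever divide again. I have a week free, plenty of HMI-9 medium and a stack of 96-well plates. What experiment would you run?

First find the smallest doxycycline dose that stalls this clone completely. Expect something near 300 pg/ml, but that estimate comes from a single line. With tetracycline-free serum, compare 0, 30, 100, 300, 1,000 and 3,000 pg/ml against your current induction, and pick the lowest that matches it in all repeats. Simply washing out your usual dose could leave enough behind to maintain the block.

Dilute tetracycline sounds easier to remove, but it takes about 2 ng/ml and appears less dependable between runs. Doxycycline at a few hundred pg/ml clears sufficiently for cells to recover.

Treat 3×10^5 cells per ml for 12 hours, pellet, wash in 20 ml of medium and resuspend with selection drugs only. Monitor density and VSG mRNA for at least three days, allowing about a day before growth restarts.

At washout, also plate tenfold dilutions of treated and washed, untreated cells. Cloning efficiency is −ln(fraction of empty wells) divided by cells per well, and comparing the two reveals whether only a minority recovers. Finally, give the regrown culture 1 µg/ml tetracycline. Renewed arrest argues against escape from RNAi.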